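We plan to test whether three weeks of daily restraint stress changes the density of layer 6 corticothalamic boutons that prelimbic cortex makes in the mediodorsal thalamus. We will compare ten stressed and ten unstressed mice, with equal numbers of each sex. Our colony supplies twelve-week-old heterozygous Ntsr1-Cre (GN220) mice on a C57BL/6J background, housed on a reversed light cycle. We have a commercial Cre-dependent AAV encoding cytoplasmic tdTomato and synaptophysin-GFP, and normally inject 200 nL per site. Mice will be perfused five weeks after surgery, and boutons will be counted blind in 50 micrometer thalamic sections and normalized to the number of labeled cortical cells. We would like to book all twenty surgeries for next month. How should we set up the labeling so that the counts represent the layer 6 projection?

What must the labeling distinguish? Both layer 5 and layer 6 of prelimbic cortex project to the mediodorsal thalamus, so I need selectivity at the cell body. Injecting your Cre-dependent virus into Ntsr1-Cre mice is the obvious route.

Could timing or the reporter defeat it? Five weeks is ample for expression and transport, and synaptophysin-GFP distinguishes boutons from passing axons. Sex is balanced, the light cycle is shared and counting is blind, so none of those troubles me.

Does this driver label the right cells here? That is less secure. GN220 is a dependable layer 6 corticothalamic driver in sensory cortex, but its expression varies by region and may be sparse in medial prefrontal cortex, where labs using Ntsr1-Cre lines differ on whether layer 6 is labeled. Nothing you describe establishes prelimbic coverage. I see a risk that 200 nL would label only a few prelimbic cells, along with neighbors in better-expressing cortex.

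Wouldn't normalizing to cell number fix that? It corrects for injection yield, but cannot make an unrepresentative subset, or cells in the wrong area, stand for the projection.

Could I deliver Cre retrogradely from the thalamus instead? That would also recruit layer 5, sacrificing the selectivity you need.

What would I do, then? I would hold the twenty surgeries and first inject three or four colony mice with your usual 200 nL in deep prelimbic cortex, adding a far-red retrograde tracer in the mediodorsal thalamus a week before perfusion. At five weeks, I would ask what fraction of traced prelimbic layer 6 cells within the injection express tdTomato, and whether red somata stay within that area and layer. Book the cohort only if coverage is substantial and confined. If it is sparse, put a driver with prefrontal layer 6 expression, such as Syt6-Cre, through the same pilot. I think inadequate GN220 labeling is more likely than not, though only your sections can establish it.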